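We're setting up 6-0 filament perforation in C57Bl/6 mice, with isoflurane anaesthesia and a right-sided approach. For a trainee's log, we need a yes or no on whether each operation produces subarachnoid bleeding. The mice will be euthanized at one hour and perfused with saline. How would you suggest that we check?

As with any stiff probe fed blind around a curve, the tip may break through before its intended destination. In these mice it usually appears to pierce the proximal intracranial carotid, probably at the bend just inside the skull. Anyone seeking the tear itself has to sample from the carotid canal onward.

Your mice may well be punctured there too, but that can only mislead you if the answer depends on location. Blood escaping into the subarachnoid space earns a yes whether it comes from the proximal artery or the bifurcation.

Use the ordinary gross inspection. Remove the brain, photograph its underside, and record whether there is clot in the basal cisterns. You need no arterial sections or site mapping.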